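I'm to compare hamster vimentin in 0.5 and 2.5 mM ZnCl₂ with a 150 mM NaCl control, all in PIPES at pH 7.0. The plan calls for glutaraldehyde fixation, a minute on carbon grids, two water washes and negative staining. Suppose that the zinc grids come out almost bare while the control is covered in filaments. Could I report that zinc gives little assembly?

I'd be judging a whole reaction from the one portion I keep. If the product prefers the portion I discard, success will look like failure. Bacteria engineered to make a fluorinated sugar phosphate can seem inactive when only the cells are analysed, because most of the product is in the medium, possibly having leaked out.

My grid is that cell pellet, and my washes are the medium. Bare grids could make me badly underestimate assembly. Indeed, zinc can make vimentin bundles big enough for a light microscope while fixed grids show only odd fragments. They probably never stick, or come off in washing.

So I couldn't report that. I'll mix 5 µL of 10 µM protein with 5 µL of double-strength ZnCl₂ directly on a slide, cover it, and keep it from drying for 15 minutes. Then I'll survey it unwashed by differential interference contrast, against a protein-free control, and check for fluorescent fibres using FITC-labelled vimentin mixed 1:4 with unlabelled. The NaCl filaments still go to the electron microscope.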